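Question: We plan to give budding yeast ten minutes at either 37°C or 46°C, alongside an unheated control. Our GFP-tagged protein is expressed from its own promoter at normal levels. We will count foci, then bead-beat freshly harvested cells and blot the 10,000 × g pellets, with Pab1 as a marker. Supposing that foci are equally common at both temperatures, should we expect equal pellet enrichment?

Best answer: Overexpression artefacts are the obvious concern, but your normal protein levels set that aside.

Look instead at how much more handling one readout involves. Each preparative step can remove the least durable signal, leaving a convincing negative. When briefly fixed rice leaves are chemically cleared, some fluorescent proteins fade while others survive, possibly because fixative penetrates poorly.

Your blot faces a comparable filter. Expect enrichment at 46°C, but possibly little at 37°C, where associations are probably more labile. Pab1 can pellet regardless, tempting you to call recruitment specific to severe heat.

To separate stability from recruitment, crosslink half of every culture between stress and lysis. Use 1% formaldehyde for one hour on ice, and quench with 0.1 M glycine. This can recover the missing protein, though it hasn't been widely tested. Look for a higher pellet-to-supernatant ratio than in fixed unheated cells, and confirm that Pyk1 stays soluble.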